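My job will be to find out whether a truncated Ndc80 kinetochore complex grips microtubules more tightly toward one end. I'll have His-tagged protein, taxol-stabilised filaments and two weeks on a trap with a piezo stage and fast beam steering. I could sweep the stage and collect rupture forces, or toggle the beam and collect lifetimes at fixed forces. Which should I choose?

Lifetimes would be easier to analyse, but toggling delivers the whole load almost at once, and the analysis ignores that instant. If a bond is changed by being snatched, what I time afterwards is the changed bond. Equal final forces wouldn't rescue the comparison.

For me, the danger is reporting that Ndc80 recognises direction when the preference depends on the toggle. A dynein stalk fragment behaves that way, looking asymmetric under jumps and symmetric under slow ramps, perhaps because of the loading spike. One fragment is thin evidence, and I can't predict the sign or size for Ndc80. Nor is there a known safe jump speed.

I'll sweep, since I need to see an asymmetry under slow loading before attributing it to the complex. I'll start at 0.025 pN/nm and 225 nm/s, about 5.6 pN/s, and retain only events beginning at zero force. Compliance will lower the true rate, so I'll measure it over the final 200 ms of each event. Then I'll compare plus-end and minus-end rupture distributions, with bootstrapped confidence intervals.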